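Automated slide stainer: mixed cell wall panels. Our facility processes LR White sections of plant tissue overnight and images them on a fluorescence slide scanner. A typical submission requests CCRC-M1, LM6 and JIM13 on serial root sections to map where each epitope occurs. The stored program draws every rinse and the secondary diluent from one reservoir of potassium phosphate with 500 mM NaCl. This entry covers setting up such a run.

Rat LM and JIM antibodies can bind erratically at the 500 mM NaCl that suits mouse CCRC antibodies.

1. Rack them separately, because CCRC slides keep the stored program.
2. Supply their rinses with 10 mM potassium phosphate, pH 7.2, containing 100 mM NaCl, to help retain bound primary.
3. Dilute their secondary likewise, because the primary soaks in it.
4. Before replacing a seemingly weak secondary, run neighboring sections at both concentrations with positive and no-primary controls, scanning identically. Specific recovery implicates salt. This check matters because the recommendation comes from one laboratory's experience.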